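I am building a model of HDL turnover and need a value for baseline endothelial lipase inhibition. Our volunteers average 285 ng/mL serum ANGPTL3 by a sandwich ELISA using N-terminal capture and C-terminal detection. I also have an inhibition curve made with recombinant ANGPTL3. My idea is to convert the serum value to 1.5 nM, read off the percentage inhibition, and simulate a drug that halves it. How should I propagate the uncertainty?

Best answer: Most ANGPTL3 in human serum appears to be full-length monomer, while the recombinant protein behind your curve is mostly trimer, the inhibitory form. Your ELISA detects both, so 1.5 nM probably overstates trimer more than twofold. Error propagation will not remove that bias, and totals should never be read off that curve.

Measure the input again with a single N-terminal monoclonal, biotinylated for capture and separately labelled for detection. Only oligomers have a spare epitope after capture. Calibrate against trimer verified by mass photometry, and divide ng/mL by 190 for nM intact trimer.

Validate on size-fractionated serum, where you should see one early peak. A wild-type spike should increase it, while monomeric L124A should lift the second peak in your old assay and barely affect the new one. Also test ANGPTL3/8 for cross-reactivity.

Use the measured trimer in your model, since monomer predominance rests on few people and its inactivity on mutant experiments. Even trimer is not a validated predictor of percentage inhibition in vivo, so simulate a wide range.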